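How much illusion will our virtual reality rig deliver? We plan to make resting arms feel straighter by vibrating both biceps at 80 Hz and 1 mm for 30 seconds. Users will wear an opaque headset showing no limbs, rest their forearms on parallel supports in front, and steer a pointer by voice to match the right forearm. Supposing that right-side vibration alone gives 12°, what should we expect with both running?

**Best answer:** Seeing the arm would weaken the illusion, but your headset shows neither real nor virtual limbs, so that is covered.

I would look instead at carrying a calibration from one side of the body over to two aligned sides. Asking about one limb doesn't oblige the brain to consult only that limb. If a judgement draws partly on the difference between two inputs, driving both equally removes that part.

Your inputs are the spindle signals from the two biceps, which the brain probably compares when the forearms line up. The one-arm figure will overstate what users feel. The size of the shortfall can't be reasoned out, but the limited evidence puts it at 2–3°, so expect roughly 9–10°.

Pointing to the right forearm does not isolate its position sense: with the arms parallel, left biceps vibration takes away about a fifth of the illusion. If your scene allows it, turn the left forearm outward by about 90° at the same elevation, which should shrink the loss to around half a degree. If the arms must stay parallel, calibrate in that posture with both vibrators on, comparing an unvibrated judgement with one made at 30 seconds while they are still running.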